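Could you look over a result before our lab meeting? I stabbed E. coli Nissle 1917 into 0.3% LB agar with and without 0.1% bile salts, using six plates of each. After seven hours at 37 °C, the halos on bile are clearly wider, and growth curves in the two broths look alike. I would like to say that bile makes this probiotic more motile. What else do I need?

Grow cells to mid-log phase with and without bile, wash gently, stab immediately into identical bile-free plates, and measure early. Even 0.1% bile salts can soften 0.3% agar, so your wider halos may reflect an easier gel to cross. The evidence is only qualitative, so check your preparation by comparing how far identical beads sink in uninoculated plates.

Pre-exposure removes the gel difference, but a response may fade after washing, leaving a null result inconclusive. Also film cells kept in each broth, and trust those swimming speeds most. For now, report increased spreading of unresolved cause.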